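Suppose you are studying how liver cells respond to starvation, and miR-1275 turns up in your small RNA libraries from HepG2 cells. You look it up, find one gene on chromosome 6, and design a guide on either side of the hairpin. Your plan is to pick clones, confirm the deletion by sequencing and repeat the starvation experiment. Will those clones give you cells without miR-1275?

They might, but the genotype cannot tell you. A sequence of length L has about 2G/4^L chance matches in a genome of G bases, or roughly 0.4 for a human 17-mer. Older assemblies left out most ribosomal DNA, so a short RNA made there could be assigned to a lookalike elsewhere. And miR-1275 does match a transcript from the ribosomal spacer promoter.

So begin by searching a telomere-to-telomere assembly with the mature sequence alone. Realign your raw reads with multimappers kept and ribosomal filters off. Then compare the candidates in strand-specific nascent RNA data, using reads that extend past the shared sequence.

Now, be careful. Showing that a repeat is transcribed does not show that it supplies the mature RNA. Hundreds of repeats could contribute next to nothing while the single annotated gene does the work. Laboratories disagree here, and you must check your own cells.

That makes the last step the most valuable. Measure mature miR-1275 in confirmed clones and parental cells, with a synthetic pool lacking it as your blank. The clone-to-parent ratio, after subtracting background, tells you how much survived.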